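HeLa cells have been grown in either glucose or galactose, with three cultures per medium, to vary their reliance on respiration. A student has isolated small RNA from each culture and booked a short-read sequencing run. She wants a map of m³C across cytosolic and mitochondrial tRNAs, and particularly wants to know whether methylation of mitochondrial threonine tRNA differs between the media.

Each read records what a reverse transcriptase did. At m³C, it can stop before the site (B), stop just after copying it (J), continue with the correct base (C), or continue with a mismatch (M). The useful yield is therefore Y = M / (B + J + C + M).

Every term depends on how the enzyme handles this particular base. Choosing HIV-1 RT for its error rate, or RT-1306 for its m¹A bypass, substitutes a different property for Y. ProtoScript II is the better starting point despite its M-MuLV origin. Expect fewer stops than with HIV-1 RT and slightly more mutation than with either alternative. That order is not established across sequence contexts or optimized buffers, but measuring Y lets her check it.

The steps follow from these quantities.

1. Measuring Y requires a known site, so add synthetic m³C RNA and then ligate the 3′ adapter.
2. Mismatches also arise from variants and errors, so demethylate about two-thirds of the RNA with AlkB D135S for two hours at 25 °C. Split the rest into untreated replicates.
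3. To make M large, use ProtoScript II in its supplied buffer with 1 mM dNTPs and 10 mM DTT for one hour at 42 °C. Continue for 16 hours at 35 °C, although the gain from this is uncertain.
4. To keep B and J observable, ligate the second adapter to the cDNA. Sequence, and calculate Y for the spike-in.
5. At every cytidine, compute r = non-C calls / coverage and sensitivity S = 1 − (treated r / untreated r).
6. Require coverage ≥ 20, r ≥ 0.20 and S ≥ 0.50, then refine these against unmodified cytidines and replicate agreement.

Position 32 of serine and threonine tRNAs should show mainly C-to-T changes. The spike-in may retain some signal after AlkB because deprotection can create m³U. Differences in r between media indicate relative changes, while absolute occupancy needs calibration and new sites need independent confirmation.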